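What does an empty plate prove? Spread E. coli mutants around a spot of antibiotic, and resistant ones usually form colonies nearby within two days. With sulfonamides, they grow so slowly that you should wait a week. Keep the usual deadline and you report no resistance.

The parasite Toxoplasma sets a similar trap. We count survivors of a drug by the holes they make in a sheet of host cells. Certain mutants leave no holes at one week, yet plenty by day twelve. In each case, the experimenter stops looking before a capable organism can show itself.

Now consider a heart experiment.

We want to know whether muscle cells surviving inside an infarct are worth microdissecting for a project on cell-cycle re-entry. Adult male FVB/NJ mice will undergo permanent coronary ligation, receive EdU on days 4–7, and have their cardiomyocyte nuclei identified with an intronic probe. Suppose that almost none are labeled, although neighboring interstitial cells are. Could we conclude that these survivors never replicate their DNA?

We would be drawing "never" from one early look, and at an early look the delayed and the incapable are indistinguishable. The interstitial cells are our prompt colonies, and the muscle cells our stragglers. We would abandon the very region where cardiomyocytes respond most.

For unknown reasons, their DNA synthesis peaks at approximately days 12–15, and the first week reveals a tenth as much or less. Colonies accumulate while you wait, but EdU reports only on the period just after injection, so the doses themselves must move. Give 200 µg daily on days 12–15 and harvest on day 17. Then judge the project, expecting about 2% of cardiomyocyte nuclei labeled within the infarct and 0.5% at its border.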